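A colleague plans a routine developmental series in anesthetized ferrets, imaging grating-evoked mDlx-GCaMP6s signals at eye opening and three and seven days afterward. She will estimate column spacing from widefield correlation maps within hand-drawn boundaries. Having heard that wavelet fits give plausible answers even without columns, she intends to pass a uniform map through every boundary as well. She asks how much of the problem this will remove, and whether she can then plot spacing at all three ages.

A map with no structure at all fits at about 0.9 mm in this preparation, while genuine columns are spaced at about 0.8 mm. Her control deals with the resulting risk of misreading, because it shows which estimates cannot be told apart from a blank. It does not correct those estimates or recover a hidden spacing, so some ages may end up without one.

The plan should specify the following work. She should pass a wide spatial band, for instance 0.05–3.2 mm, to avoid creating periodicity, and examine each age for repeated patches. Correlation plotted over distance will be clearly nonlinear for modular maps and close to linear for widespread activity.

She should then average each animal's best Morlet wavelengths across gridded seeds, using k = 7, 24 orientations and 0.005 mm steps from 0.5 to 1 mm. What matters most is that the constant map receives that animal's own boundary and precisely the same fit. If subtracting the mean destroys it, a smooth, nonperiodic decay with matched noise is worth trying first, though that substitute is less assured.

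Each age needs a paired test across animals, reported with real wavelengths, uniform wavelengths and the confidence interval of their difference. Boundaries from any ambiguous age should also be imposed on strongly modular maps. Preserved spacing shows that they allow columns of that strength to be detected.

She can expect the eye-opening group to resemble its control and the seven-day group to separate. The control cannot say whether the youngest animals lack columns, have them about 0.9 mm apart or have them concealed by widespread activity. Spontaneous recordings may still show modules, and two-photon correlations that are high both below 100 µm and at 300–400 µm would indicate widespread coactivation.

The plan should go ahead, with spacing plotted only for ages that show repeated patches and separate from their controls, and the remaining ages marked as not established.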